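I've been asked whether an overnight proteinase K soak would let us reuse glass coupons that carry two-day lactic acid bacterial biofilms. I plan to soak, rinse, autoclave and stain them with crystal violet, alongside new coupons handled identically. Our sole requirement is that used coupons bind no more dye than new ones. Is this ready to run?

I'll be staining something that I've partly digested, and leftovers can change their appetite for dye. Protease, like periodate, can make an established biofilm stain more heavily, possibly by loosening cells that a DNA scaffold still holds down. In that case DNase may be what lowers the stain, even in salty medium.

That misleads only if I translate colour into biomass, though, and our requirement concerns dye binding itself. A coupon with darkly staining residue deserves to fail, however little that residue weighs. The effect could well occur without producing a wrong verdict.

I'll run the plan as written, dissolve the dye, and approve the soak if used coupons read no higher than new ones.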